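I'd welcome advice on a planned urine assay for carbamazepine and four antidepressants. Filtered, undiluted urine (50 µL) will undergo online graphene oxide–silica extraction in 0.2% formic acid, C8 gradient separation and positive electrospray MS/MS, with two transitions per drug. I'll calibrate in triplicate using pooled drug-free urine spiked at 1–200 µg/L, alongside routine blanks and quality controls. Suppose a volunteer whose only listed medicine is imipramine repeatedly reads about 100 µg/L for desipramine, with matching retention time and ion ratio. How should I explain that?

My first thought is about what the body does to imipramine. The liver removes one N-methyl group, largely through CYP2C19 with help from CYP1A2 and CYP3A4, and the product is desipramine. Some leaves in urine without further metabolism, so I would expect to find it in this volunteer, and 100 µg/L is plausible.

Still, this urine may hold much more imipramine than the calibrators do, along with metabolites that spiked urine lacks. Could those imitate desipramine? Protonated imipramine is at m/z 281 and desipramine at 267, so the quadrupole separates them easily, and the hydroxylated metabolites and glucuronides are heavier too. An impostor would have to yield 267 in the source, coelute with desipramine and give both fragments in the right ratio. That is far less likely than the expected metabolite being present. Carryover would show in the blanks, and trace desipramine impurity in the tablets would be minor beside metabolic production.

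The other difference is the matrix. One person's undiluted urine may differ from the pool in extraction recovery and ion suppression, so pooled calibration need not cancel those effects, and repeating the measurement would repeat the bias. But even a twofold error would mean roughly 50 to 200 µg/L of real desipramine. It would alter the number without creating a peak with the right retention time and ion ratio. If the exact concentration mattered, I would use deuterated desipramine or standard addition, but the explanation doesn't depend on that.

I would report this as desipramine formed from the volunteer's imipramine, fully consistent with the listed medication. It gives no reason to suspect undeclared desipramine use or assay failure. With no hydrolysis step, the figure of about 100 µg/L represents unconjugated desipramine in that urine.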